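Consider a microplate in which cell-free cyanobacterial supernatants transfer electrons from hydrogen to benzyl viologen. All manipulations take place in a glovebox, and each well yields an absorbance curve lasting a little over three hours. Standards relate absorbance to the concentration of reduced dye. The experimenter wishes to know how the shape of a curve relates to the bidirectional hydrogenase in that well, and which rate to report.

Begin with a simple balance for reduced dye, R:

dR/dt = 2kEf(t) − r(t).

Here E is hydrogenase concentration, k is its turnover rate under the assay conditions, f is the fraction working, and r is dye reoxidation by the extract. Reading the slope as a measure of E assumes that f stays high and r stays small. A glovebox ensures neither. Crude supernatant may level off after half an hour or so, and even its fastest stretch can be about twofold too low. Since E and f appear only as a product, curve fitting cannot separate them.

The remedy must therefore act on the sample. Exchange it into anoxic buffer through a desalting column, then supply 2.5 mM fresh reduced glutathione. The first step is thought to remove whatever depresses f, and the second to return inactive enzyme to service. This interpretation is tentative, so verify the gain on aliquots taken before and after each step.

As f changes with time, report half-hour slopes from the start, the fastest stretch, and minute 120 onward. These remain net rates. Assess r by adding hydrogenase-free extract to dye that is already reduced.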